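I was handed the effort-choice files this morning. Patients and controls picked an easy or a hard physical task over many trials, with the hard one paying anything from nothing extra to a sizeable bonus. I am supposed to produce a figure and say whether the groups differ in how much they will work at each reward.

My instinct is to let random effects soak up anyone who always picks hard, but a normal distribution may fit that cluster badly. If they make up a quarter of patients and under a tenth of controls, patients could look eager for small rewards while a large-reward deficit disappears.

That imbalance isn't found everywhere, so I'll tally them by group and run Fisher's exact test. I'll declare my primary analysis now, then show the same model with and without them. Dropping them mechanically lowers the mean, so the trimmed result must never appear alone.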